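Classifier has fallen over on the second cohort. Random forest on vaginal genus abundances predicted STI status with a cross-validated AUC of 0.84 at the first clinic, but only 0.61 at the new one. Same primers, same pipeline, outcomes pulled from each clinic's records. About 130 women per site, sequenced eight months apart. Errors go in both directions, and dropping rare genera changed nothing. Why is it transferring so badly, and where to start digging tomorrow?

I'd first suspect that "STI positive" means different things at the two clinics. If one diagnoses from symptoms and the other by PCR, the model may have learned discharge or bacterial vaginosis. Tomorrow, ask both which pathogens counted, which tests were used, who was tested and how close to swabbing. Rebuild the labels under one definition, or retest leftovers with one PCR panel.

If the labels match, check these in order:

- The 0.84 may be optimistic. Repeat the cross-validation with feature selection and tuning inside the folds, grouping by woman and then by plate.
- The populations may differ. Compare pathogen mix, antibiotics, contraception and community types, then score comparable subgroups. Split Lactobacillus into species, since L. crispatus and L. iners carry different risks.
- There may be a batch effect. Compare swabs, extraction kits and controls, and rerun about 15 extracts from each site together.

The quickest computational check is to cross-validate within clinic two. Good performance suggests a site-specific signal, whereas poor performance suggests noisy labels or little signal. Bootstrap both AUCs too, as each could be uncertain by up to about 0.1. If nothing turns up, try penalised logistic regression on a few taxa and validate on fresh samples.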